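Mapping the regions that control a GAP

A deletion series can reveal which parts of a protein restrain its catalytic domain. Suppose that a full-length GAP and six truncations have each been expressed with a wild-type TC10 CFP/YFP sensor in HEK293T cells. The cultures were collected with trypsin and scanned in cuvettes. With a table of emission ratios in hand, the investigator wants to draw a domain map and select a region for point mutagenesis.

Such ratios arise from two influences, the expressed construct and the preparation of the cells. Overexpressed TC10 sensor is close to fully active in attached HEK293T cells, but trypsinization alone sends it to baseline. Active and inactive truncations then look alike, and a map drawn from them is unreliable. Identical handling cannot recover the lost range, and chilling should not be assumed to protect it. The map therefore requires new measurements on cells that stay attached.

1. Seed a coated, clear-bottom plate and transfect the series with the sensor. Include sensor alone, active and inactive mutant sensors, p50RhoGAP as a positive control, Rap1GAP1 as an unrelated control, and a sensor-free blank.
2. After about 48 hours, rinse gently, fix in place with 3.7% formaldehyde for 15 minutes, and wash with PBS. Confirm against live attached wells that fixation preserves the range.
3. Read several positions per well from below, under PBS, exciting near 433 nm and collecting from 450 to 600 nm. If plate background is excessive, use widefield ratio imaging.
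4. Subtract the blank and divide emission at 527 nm by that at 475 nm to obtain R.
5. For sensor alone, calculate (R − R_inactive)/(R_active − R_inactive), using identically prepared mutants. It should be near one. If it is near zero, or p50RhoGAP fails, no truncation can be called inactive.
6. Compare each construct with sensor alone in at least three independent transfections, including the full-length protein and isolated catalytic domain. Choose regions whose removal reproducibly strengthens the decrease, remembering that expression, localization or indirect effects may contribute.

The fall on harvesting is established only for this sensor and cell line, and may reflect adhesion loss or another action of trypsin. For other systems, first compare attached and detached cells alongside the mutants. To map a TC10 GEF, trypsinize deliberately and look for increases from the low baseline.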